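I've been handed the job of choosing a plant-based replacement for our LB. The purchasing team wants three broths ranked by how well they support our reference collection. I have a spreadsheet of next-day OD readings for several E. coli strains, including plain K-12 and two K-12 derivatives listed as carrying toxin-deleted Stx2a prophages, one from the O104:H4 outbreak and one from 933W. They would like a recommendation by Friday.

I could rank the endpoints, but that assumes a thin culture was poorly fed. K-12 carrying the outbreak phage or a close relative can grow at the parental rate in plain LB, then lyse early in stationary phase and finish at about 10-30% of parental OD. Spontaneous induction seems responsible. I could end up rejecting a perfectly nutritious broth.

How far can I carry that expectation? The evidence is slim, and it covers neither toxin-deleted derivatives nor plant broths. I certainly can't apply it to 933W, whose lysogens can release no detectable phage uninduced. I'll check release from both strains, remembering that titers alone won't reveal a crash.

Above all, I need 24-hour curves in every broth, with LB and the parent alongside, to calculate 1 − final/peak. I also need qPCR on exponential starters and final whole cultures. I'll take phage Ct minus chromosomal Ct, subtract the starter's value from the final one, and compute 2^(−ΔΔCt).

Where OD drops and copies soar, I'll report probable induction. Only defects that don't track copies will count as evidence about nutrition.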